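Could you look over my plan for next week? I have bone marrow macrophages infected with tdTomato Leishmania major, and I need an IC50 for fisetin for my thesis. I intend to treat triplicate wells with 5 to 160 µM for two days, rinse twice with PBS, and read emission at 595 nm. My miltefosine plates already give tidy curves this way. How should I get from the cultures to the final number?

Macrophages exposed to tens of micromolar fisetin can glow in the tdTomato channel even after rinsing and blank subtraction, masking parasite loss. Your miltefosine curves cannot rule this out.

Get the number from parallel chamber slides. Fix, stain with Diff-Quik, and count amastigotes in 200–500 macrophages per culture. Calculate an index as percent infected × mean amastigotes per infected cell, then fit 100 × (1 − treated index/vehicle index) against dose.

Keep plate readings only where rinsed, treated, uninfected cells stay within vehicle variation and infected wells show no rise with dose.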